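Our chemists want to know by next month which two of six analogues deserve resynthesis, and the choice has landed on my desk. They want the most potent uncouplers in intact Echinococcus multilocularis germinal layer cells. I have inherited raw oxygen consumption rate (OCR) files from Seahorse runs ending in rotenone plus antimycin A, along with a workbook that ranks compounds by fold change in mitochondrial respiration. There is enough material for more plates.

The shortlist depends most on what that workbook divides by. It defines mitochondrial respiration by subtracting the final inhibitor reading, yet these cells can be unaffected by the inhibitors while remaining responsive to uncouplers. The denominator could be almost zero, making the ranking meaningless. Nor should I reject an analogue because its effect survives the inhibitors.

First I will compare rotenone plus antimycin A with vehicle, checking the same stocks on mammalian cells. The insensitivity is a single laboratory's finding, so I need to see it myself. If our parasite cells fall to a distinct plateau, the correction stands. If they do not respond, I will remove the injection and subtraction and proceed as follows.

1. I will attach about 100 µg of protein's worth of cells per adhesive-coated well, in Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. I will titrate FCCP over 0.05–1.6 µM, anticipating a peak around 0.4–0.5 µM. Every analogue gets its own series, since its optimum could be several times higher.
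3. After baseline and 1.5 µM oligomycin, separate wells will receive analogue, FCCP or matched DMSO.
4. I will score that addition as (OCR after − OCR before) / OCR before, using adjacent readings and checking that the denominator is well clear of cell-free background. The inherited files can be rescored likewise.
5. I will complete at least three independent experiments, with both controls on every plate.
6. For confirmation, I will treat cells with analogue, FCCP or DMSO for one hour, starting at 10 µM compound. After 30 minutes with 0.1 µM TMRE and a wash, I will image about 30 aggregates per condition and divide each one's integrated fluorescence by its area.

Only analogues that raise OCR and lower fluorescence will qualify. I will choose between them using effective concentration alongside peak response, because matching peaks can conceal different potencies.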